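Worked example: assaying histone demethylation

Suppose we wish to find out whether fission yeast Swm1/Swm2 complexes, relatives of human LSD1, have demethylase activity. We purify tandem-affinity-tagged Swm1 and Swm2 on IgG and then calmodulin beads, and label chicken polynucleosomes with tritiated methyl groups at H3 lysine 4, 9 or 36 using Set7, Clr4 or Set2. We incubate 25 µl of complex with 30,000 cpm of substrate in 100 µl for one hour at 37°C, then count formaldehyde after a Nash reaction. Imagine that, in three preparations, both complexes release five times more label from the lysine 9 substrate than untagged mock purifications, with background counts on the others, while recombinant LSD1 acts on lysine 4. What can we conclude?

Let's begin with what the assay needs. Oxidative demethylation turns a labelled methyl group into formaldehyde, which the Nash reaction converts into an extractable product. That chemistry holds for a yeast enzyme just as for a human one. Proteolysis alone would give labelled peptides rather than formaldehyde, and the mock and the two silent substrates argue against nonspecific release.

Next we ask whether the substrates suit these enzymes. LSD1 relatives use flavin and need a mono- or dimethylated lysine, so they cannot attack trimethyl groups. Chicken nucleosomes also carry existing modifications, and 37°C is warm for fission yeast. These features could hide an activity, but would not create the lysine 9 signal. H3 tails are highly conserved, and LSD1 shows that the lysine 4 substrate is usable. We have no equivalent positive control for lysine 36, so that negative is somewhat weaker.

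Could another yeast enzyme be responsible? The untagged mock accounts for proteins that stick to the beads, so a contaminant would have to associate specifically with both tagged proteins, survive two affinity steps and recur in three preparations. The obvious alternative, a JmjC demethylase, would also need ferrous iron and 2-oxoglutarate, which are unlikely to survive purification in useful amounts. We cannot strictly exclude a tightly bound partner, but it is much less likely than catalysis by the LSD1 relatives we deliberately purified.

We can conclude that the purified Swm1/Swm2 complexes have histone demethylase activity in vitro, with a preference for H3 lysine 9 among the three sites tested, unlike the lysine 4 preference of LSD1. Since the two proteins associate, both tags may recover the same complex, so we have not shown that each is catalytic. Active-site mutants would assign the activity to a subunit, and defined peptides would establish which methylation states it removes.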